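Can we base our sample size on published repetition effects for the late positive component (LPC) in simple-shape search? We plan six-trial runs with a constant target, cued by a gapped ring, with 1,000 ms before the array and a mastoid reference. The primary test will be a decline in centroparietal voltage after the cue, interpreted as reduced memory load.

Borrowing an effect size assumes that your window will contain the same component as the original's. If another response takes its place, the location and even the sign of the effect can change. That can happen in repeated search when the cues are object photographs: a frontocentral negative slow wave dwindles, voltage rises, and an LPC interpretation wrongly implies extra load.

Your cues, however, are gapped rings, the very kind of stimulus for which the declining LPC is established. The published effects concern the response you will be measuring.

Go ahead with an ordinary within-participant power calculation, using estimates from designs with similar trial counts. Recruit to that number, score the centroparietal LPC conventionally, and test the six presentations with a Greenhouse–Geisser-corrected ANOVA, expecting voltage to fall.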